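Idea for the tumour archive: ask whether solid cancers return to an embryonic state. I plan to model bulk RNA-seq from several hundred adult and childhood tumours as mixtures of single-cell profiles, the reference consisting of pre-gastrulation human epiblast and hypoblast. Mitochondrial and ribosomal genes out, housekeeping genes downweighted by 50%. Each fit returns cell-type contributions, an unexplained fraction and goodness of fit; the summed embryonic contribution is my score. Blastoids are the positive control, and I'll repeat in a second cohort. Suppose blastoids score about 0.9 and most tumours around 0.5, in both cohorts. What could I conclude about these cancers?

Let's draw what the fit can choose from: epiblast, hypoblast and an unexplained remainder. Any human cell expresses roughly 10,000 genes, most shared with other cell types. After we remove mitochondrial and ribosomal genes, shared machinery for splicing, metabolism, protein folding and division might still supply roughly half the counts. Truly embryo-restricted genes probably supply a few percent at most.

Now we apply the downweighting. If we start with 50 shared units and 50 others, halving the shared ones leaves 25 out of 75, still a third. The shared signal could outweigh the diagnostic signal roughly tenfold, and only embryonic profiles are available to match it. The unexplained term can absorb tissue-specific expression, but the fit still improves by assigning shared expression to the embryo. Proliferation adds further resemblance. We could plausibly reach 0.5 with no reversion at all.

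Our blastoids at 0.9 show that the model recognises embryo-like material, but we have not measured what it gives non-embryonic material. A second cohort would reproduce the same bias, and goodness of fit cannot compare alternatives we never offered.

So we could not conclude that these cancers return to an embryonic state, or that they are half embryonic. We should refit with matched adult and foetal cell types, later embryonic lineages, and stromal and immune cells, running normal and proliferating non-malignant tissues alongside. Most of the early embryonic contribution will probably move to those alternatives. Any remainder above the controls, supported by coordinated expression of embryo-specific genes, would be worth pursuing.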